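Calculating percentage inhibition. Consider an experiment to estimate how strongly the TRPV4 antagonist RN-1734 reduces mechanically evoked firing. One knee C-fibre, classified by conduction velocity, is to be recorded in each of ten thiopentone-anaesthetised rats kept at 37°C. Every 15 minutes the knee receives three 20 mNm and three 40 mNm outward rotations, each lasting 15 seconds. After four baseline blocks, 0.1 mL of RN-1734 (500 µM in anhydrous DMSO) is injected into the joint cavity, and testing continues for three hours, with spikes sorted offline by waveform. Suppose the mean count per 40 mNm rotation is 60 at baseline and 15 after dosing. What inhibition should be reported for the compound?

The vehicle is undiluted DMSO, and no animal receives it alone. A 0.1 mL injection greatly exceeds the fluid normally present in a rat knee, so the nerve endings initially meet nearly neat solvent. At such concentrations DMSO can block C-fibre conduction and injure tissue. It could therefore lower firing by itself, potentially enough to explain the whole change. Three hours of repeated noxious rotation could also shift responsiveness, and baseline blocks cannot separate either effect from TRPV4 antagonism.

The arithmetic gives (60 − 15)/60 × 100 = 75%, but this should be reported only as a 75% fall in firing after injection of RN-1734 in DMSO. No percentage inhibition can be assigned to the compound from this design.

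To obtain one, use a formulation with little DMSO and randomise rats to drug or matched vehicle on the same schedule. Express each fibre's count as a fraction of its baseline, then calculate inhibition as 100 × (1 − mean drug fraction/mean vehicle fraction).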